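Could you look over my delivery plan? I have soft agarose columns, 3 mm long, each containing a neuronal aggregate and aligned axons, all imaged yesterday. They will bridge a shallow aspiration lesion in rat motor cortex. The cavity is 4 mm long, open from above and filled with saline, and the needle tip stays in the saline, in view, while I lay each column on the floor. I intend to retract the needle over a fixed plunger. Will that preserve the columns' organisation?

Yes, your plan suits this placement. Columns get compacted before release when an open needle is driven through brain, because tissue enters the bore and presses them against the plunger. That is when you would cover the tip with a sealed, pre-slit sheath and tear it open at depth. Your tip travels only through saline, so no tissue is forced into it and a sheath has nothing to do. Go ahead as follows.

1. Control any bleeding and rinse the cavity so that you can see its floor.
2. Load the column in medium without bubbles, noting which end holds the aggregate.
3. Approach at a shallow angle under the microscope, keeping the tip clear of the walls and floor.
4. Fix the plunger and slowly draw the needle back. Take most care here, since pushing the column out against a wall could buckle it.
5. Photograph it in place and compare its length and aggregate position with yesterday's images.
6. Wick away excess saline so that it does not drift, then cover and close as usual.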